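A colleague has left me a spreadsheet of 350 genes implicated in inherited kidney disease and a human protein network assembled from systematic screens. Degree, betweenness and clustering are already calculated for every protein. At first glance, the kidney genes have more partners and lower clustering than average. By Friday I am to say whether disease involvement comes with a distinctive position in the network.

The choice of controls will matter most. Kidney genes concentrate in processes such as transport and cilium assembly, which have their own interaction patterns. Systematic screening reduces study bias but preserves those patterns, and equal degree does not mean equal function. I need non-disease sets with the same functional composition.

1. I will load Gene Ontology biological process annotations, discard electronic ones and those inferred from physical interactions, which would be circular, and add ancestor terms.
2. I will keep terms covering at least 500 genes whose children each cover fewer, adjusting that threshold to get several dozen.
3. I will restrict everything to annotated network genes and remove kidney and related disease genes from the control pool.
4. I will draw a random set S as large as the remaining disease set D, and calculate Σₜ(Dₜ − Sₜ)², using each set's gene count for term t.
5. I will propose swapping a random member of S for a random pool gene outside it, accepting only decreases. Separate sampling per term would fail, because every gene brings its other terms. I stop at zero or 100,000 proposals and confirm a plateau.
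6. I will restart independently for 1,000 sets, and draw unmatched sets from the same pool.
7. I will check that matched sets have much smaller distances, reproduce the disease set's mean terms per gene, and are not nearly identical. Then I will repeat with finer terms.
8. For each measure, I will plot disease quantiles against both controls across the interquartile range. At each quartile, p is the fraction of control sets at least as extreme.

Both comparisons go in the report. A vanishing difference is consistent with functional composition, while a persistent one exceeds what these annotations explain, without proving causation. Gaps usually shrink, but can persist or reverse. The evidence for that comes from broad disease collections, so I must measure it for kidney disease. Unannotated genes and gene-specific study bias remain unaddressed.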